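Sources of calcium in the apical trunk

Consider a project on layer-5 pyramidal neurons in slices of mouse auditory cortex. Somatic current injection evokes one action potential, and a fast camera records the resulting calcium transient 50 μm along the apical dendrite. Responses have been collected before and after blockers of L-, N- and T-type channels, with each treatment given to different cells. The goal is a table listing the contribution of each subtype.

Measure the spike at the imaging site under every blocker. The familiar estimate, 1 − drug/control, gives a channel's share only if block is selective and that spike is unchanged. Here, the T-type blockers ML218 plus NNC 55-0396 can remove about a third of the calcium while also lowering the spike, probably overstating T-type influx. N-type block can raise calcium by about a quarter, because lost BK potassium channel activation widens the spike.

1. Load JPW1114 for 30 minutes and repatch without dye. Image voltage at 20 kHz, correct bleaching, and average about four trials. Separate cells are acceptable if location and drug delivery match. Allow 8–10 cells.

2. Record calcium with 2 mM Cal-520FF at about 20 kHz. Fit ΔF/F with a product of sigmoids, and differentiate to estimate the current's time course.

3. Compare spike heights, align the peaks, and subtract control from drug traces. Judge differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak against prestimulus noise. Widening in the first window, before the calcium current peaks, suggests tight BK coupling. L-type or SK block acts later.

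4. If calcium rises or the spike widens early, apply 1 μM iberiotoxin before the calcium blocker. Calculate 1 − (signal with both)/(signal with iberiotoxin), which describes the broadened spike. A rise that becomes a fall supports coupling. Similar reductions with and without iberiotoxin suggest little BK distortion.

5. If the spike shrinks, report both reductions, leave the share unresolved, and try a chemically unrelated blocker.

Without voltage data, tabulate unranked drug-sensitive fractions and state that spike changes may contribute. The evidence for these effects is limited and varies between laboratories. Check their size and direction yourself, repeating both measurements whenever species, cell type or dendritic location changes.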